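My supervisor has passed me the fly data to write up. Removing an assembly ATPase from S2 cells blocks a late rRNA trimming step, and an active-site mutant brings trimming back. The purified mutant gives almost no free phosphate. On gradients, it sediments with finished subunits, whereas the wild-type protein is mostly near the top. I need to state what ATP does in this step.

Free-phosphate assays miss products that never leave the enzyme. Our mutant could be splitting ATP once, allowing trimming and staying stuck, which would fit those gradients. So I can only say that continued cycling seems unnecessary.

I'll run a single turnover on particles with alpha-labelled ATP, then denature them to recover any bound ADP. To ask whether binding alone works, I'll compare trimming of stalled precursors in buffer, ATP and non-hydrolysable AMP-PNP for both proteins. Trimming stimulated by AMP-PNP would favour binding. A blank would settle nothing, since analogues sometimes substitute badly.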